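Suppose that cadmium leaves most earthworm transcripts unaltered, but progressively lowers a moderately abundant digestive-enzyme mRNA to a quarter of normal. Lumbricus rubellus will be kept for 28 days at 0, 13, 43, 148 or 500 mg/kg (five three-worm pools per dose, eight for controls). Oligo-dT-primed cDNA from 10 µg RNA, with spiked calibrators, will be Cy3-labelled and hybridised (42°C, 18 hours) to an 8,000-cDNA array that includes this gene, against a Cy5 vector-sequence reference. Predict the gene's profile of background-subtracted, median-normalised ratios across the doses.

A misleading profile with satisfactory calibrators would have to arise at a step that the spikes do not represent. They report on labelling and hybridisation, but cannot show whether this particular spot is specific or whether the array median is biologically stable.

Median normalisation would erase the decline if the typical transcript also fell fourfold. Here most transcripts are unaltered, so the median of 8,000 spots is a sound anchor, and even strong induction of a few genes such as metallothionein will barely move it. The Cy5 reference binds vector sequence and tracks the DNA available in each spot, independently of cadmium. Since every worm sample carries Cy3, gene-specific dye bias is largely a constant factor that cancels between doses.

The less visible weakness is signal at this spot that does not come from its own transcript. Long cDNA probes can bind related mRNAs, and digestive enzymes often belong to gene families. Local background subtraction would not remove that contribution. If unchanging cross-hybridisation supplied 10% of the control signal, the true 0.25 would read as about 0.33, and even 50% would leave a decline to about 0.63. Hiding the response would require a closely similar, much more abundant relative, and nothing given suggests one. Moderate abundance also makes both scanner saturation and loss into background unlikely across a fourfold range.

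The gene's normalised ratio should therefore fall progressively from the controls through 13, 43 and 148 mg/kg, reaching about a quarter of the control value at 500 mg/kg, or about −2 on a log2 scale. Mild compression, to roughly 0.3–0.4, would be unsurprising. The absolute ratio to the vector reference is arbitrary, so the control value need not be one, and adjacent low doses may overlap. The downward profile will reflect the real change in the mRNA.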